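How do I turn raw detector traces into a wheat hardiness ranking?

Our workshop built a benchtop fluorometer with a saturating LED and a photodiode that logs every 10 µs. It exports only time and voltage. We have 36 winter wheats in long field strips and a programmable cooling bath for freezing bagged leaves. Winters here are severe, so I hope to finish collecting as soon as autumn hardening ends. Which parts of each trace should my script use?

A thawed leaf says much more about winter survival if its plant has already lived through weeks of frost. That holds whichever instrument records the trace, so your collection date matters more than your script. Autumn leaves can give clean curves and still rank the wheats badly.

1. Go out in late winter, before new growth. Gather roughly ten leaves without visible injury along each strip, and seal them in bags with ice.
2. Keep the bath dark. Ramp from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and ramp back to 2 °C at the same speed.
3. Leave samples in darkness at room temperature for 30 minutes, then fire the LED. Keep gain, illuminated area and geometry fixed, because the scores depend on absolute signal.
4. Subtract the detector background. Extract the initial level Fo, F300 at 300 µs, FJ at 2 ms, and the maximum Fm.
5. Define φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
6. Output trapping, TRo/CS = φPo × Fo, and electron transport, ETo/CS = TRo/CS × (1 − VJ). Add the reaction-center densities, RC/CSo = TRo/CS × VJ/Mo and RC/CSm = RC/CSo × Fm/Fo.
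7. Average by variety within each date. Require all four outputs to correlate negatively with dissipation, Fo − TRo/CS, expecting about −0.4 to −0.8. Otherwise, have the script advise later sampling.
8. For passing runs, also correlate them with ETo/RC = (Mo/VJ)(1 − VJ), expecting more than about 0.7. A missing relationship should trigger only a warning about field damage.
9. Sort on the four outputs, with the largest values indicating the hardiest wheats.

These checks rest on limited evidence, so compare your top and bottom varieties in a whole-plant freezing and regrowth test.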